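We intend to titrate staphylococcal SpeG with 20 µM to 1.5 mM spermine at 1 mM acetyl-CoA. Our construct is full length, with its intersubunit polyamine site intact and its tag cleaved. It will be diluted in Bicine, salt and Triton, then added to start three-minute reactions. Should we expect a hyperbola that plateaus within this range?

You would be timing the enzyme from its first contact with a substrate that also binds allosterically. If a protein needs time to respond to such a ligand, its early rates largely describe the state it arrived in.

For SpeG, arriving without polyamine is associated with low activity, probably because spermine primes its structure. Your curve may well be sigmoidal and still climbing at 1.5 mM. You could underestimate efficiency about a thousandfold, although how much of that comes from priming alone is uncertain.

For a hyperbola with half-saturation around 60–70 µM, keep SpeG with spermine all along. Make 100 µg/mL enzyme in 4 mM, then 40 nM monomer in 0.4 mM, and dilute twentyfold into twice each test concentration. Include the 10 µM final carryover, which supplies half of your lowest point. Retain your original method as a matched control. For the rest, pre-incubate until further waiting makes no difference, then add an equal volume of 2 mM acetyl-CoA, cutting time or enzyme to keep consumption near 10%, since three minutes at 1 nM could use over half the spermine at your lowest points.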